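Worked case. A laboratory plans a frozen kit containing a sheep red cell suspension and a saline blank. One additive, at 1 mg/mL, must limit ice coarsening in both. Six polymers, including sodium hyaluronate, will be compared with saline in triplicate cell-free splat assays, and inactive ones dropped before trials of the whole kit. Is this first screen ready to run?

Candidates will be rejected without meeting all the ingredients of the product, so any activity that requires one of those ingredients will go unseen. That may well happen here, since hyaluronate can inhibit recrystallization alongside sheep red cells despite doing nothing measurable alone.

Consider, however, whether detecting this would change a decision. The additive must also work in the blank. A polymer that needs cells fails that requirement, however well it performs in the other tube, so its rejection is correct.

The screen can proceed as written. Anneal each wafer at −8 °C for 20 minutes, average the ten largest grains per field, and advance the polymers that give clearly smaller grains than saline.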